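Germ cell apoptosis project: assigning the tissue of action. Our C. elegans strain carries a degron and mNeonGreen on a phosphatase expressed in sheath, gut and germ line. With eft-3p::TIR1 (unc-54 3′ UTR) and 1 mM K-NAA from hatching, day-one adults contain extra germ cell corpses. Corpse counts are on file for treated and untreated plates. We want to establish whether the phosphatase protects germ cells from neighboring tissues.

1. Image germline phosphatase first, under the scoring conditions. This "somatic" driver can strongly degrade germline targets, so corpses alone cannot place the function. Evidence is limited and varies among labs, so verify it in this strain.

2. For each driver, average about three distal regions at the gonad midplane. Find it with an independent germline marker, because the target may be invisible.

3. Compute (test − background)/(reference − background) to obtain the fraction retained. Untagged driver-and-marker animals provide background. Tagged animals lacking TIR1 provide the reference.

4. Image untreated plates too, since TIR1 alone can reduce protein.

5. Score sun-1p::TIR1 animals to isolate germline loss. Extra corpses indicate a germline role. Their absence is informative only if depletion matches or exceeds that with eft-3p.

6. Score lim-7p (sheath) and ges-1p (gut) drivers to narrow down the somatic source.

7. Compare germline-restricted and whole-animal RNAi, which avoids TIR1 altogether.

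8. Report non-autonomous protection only when somatic depletion adds corpses and germline phosphatase measurably persists. Otherwise, loss within germ cells could explain them.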